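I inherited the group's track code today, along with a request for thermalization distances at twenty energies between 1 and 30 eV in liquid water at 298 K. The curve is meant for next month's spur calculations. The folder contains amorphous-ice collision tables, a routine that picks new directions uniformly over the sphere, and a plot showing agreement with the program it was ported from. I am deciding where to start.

I should replace the elastic tables with liquid-derived mean free paths and their paired angular distributions. That means σ_el = 1/(nλ_el), with n = 33.4 nm⁻³, and angles weighted by (dσ/dΩ)sin θ. Ice values let electrons wander too far, especially below 20 eV, and a multiplier only moves the mismatch elsewhere. The parent program presumably shares that bias.

Since other groups' outcomes vary, I'll judge the change myself against two targets: photoinjection below 2.5 eV, and radiolysis, about 7–8 nm root-mean-square, at 8–14 eV.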